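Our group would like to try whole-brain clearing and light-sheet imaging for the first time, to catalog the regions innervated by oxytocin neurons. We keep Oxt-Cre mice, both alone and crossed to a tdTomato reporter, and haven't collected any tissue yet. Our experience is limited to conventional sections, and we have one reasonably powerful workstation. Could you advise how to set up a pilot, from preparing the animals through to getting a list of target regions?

I'd label the neurons virally in Oxt-Cre mice, clear with iDISCO+, and image at a light-sheet core. The reporter cross is useful for practice, but includes developmental expression and cannot tell you which nucleus an axon came from. It may also miss thin, scattered axons even when the tract to the pituitary is bright, leaving real targets off your list.

Inject four adults unilaterally in the paraventricular nucleus with 100 to 200 nL of a strongly expressing Cre-dependent tdTomato AAV, plus one Cre-negative control, and wait four weeks. Supraoptic projections need separate injections. Section one brain conventionally to confirm oxytocin colocalization and provide a benchmark for fine fibers. Meanwhile, practice on two or three reporter brains cut into hemispheres, and test your anti-RFP on methanol-treated sections.

Perfuse with PBS and 4% PFA, flushing thoroughly because blood fluoresces, and postfix overnight. Follow the published iDISCO+ protocol, starting with anti-RFP around 1:500 to 1:1,000 and an Alexa Fluor 647 secondary, each for about seven days at 37°C. Allow a month overall. Handle dichloromethane and dibenzyl ether in a hood, and fill tubes completely to limit oxidation. Confirm first that the microscope accepts dibenzyl ether. If it doesn't, use CUBIC or SHIELD, which also preserve native fluorescence.

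Acquire a 488 nm autofluorescence volume at about 5 µm for registration, and the axon channel at about 2 µm laterally with 3 µm steps. A bright surface with an empty center usually means poor antibody penetration, so extend incubation or stay with hemispheres. Expect hundreds of gigabytes or more per brain. Your workstation should manage with around 128 GB RAM, an NVIDIA GPU, a 4 TB SSD and separate backup.

Register to the Allen atlas with brainreg, segment axons with TrailMap or ilastik, and rank regions by labeled volume divided by region volume. Keep targets present in all three cleared brains and absent from the control, inspecting each in the raw images. List those seen only in the best-labeled brains as provisional, since smaller injections can miss sparse projections, and report empty regions as "not detected." Finally, confirm key targets in sections, ideally with a synaptophysin tracer, to distinguish terminals from passing fibers. Take one practice sample through the entire analysis before clearing the injected brains.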